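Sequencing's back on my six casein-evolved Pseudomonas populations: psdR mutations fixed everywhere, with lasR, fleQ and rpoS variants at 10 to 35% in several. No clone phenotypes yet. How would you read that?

I'd read that as adaptation to the medium first, with possible cheaters arising afterwards. In P. aeruginosa, PsdR represses dipeptide uptake and utilisation, so losing it improves growth on digested casein. Fixation in all six suggests strong selection, but if the mutation is identical everywhere, check whether your ancestor already had it.

- The lasR variants are strong cheater candidates, since they should make less protease while still using the products. Frequencies of 10 to 35% fit either coexistence or an ongoing rise.
- The rpoS variants may cheat too. In PAO1, they clear milk normally but rely on neighbours for PaAP, a secreted aminopeptidase needed for growth on casein.
- The fleQ variants probably save the cost of flagella, a common adaptation in shaken culture.

Population sequencing won't tell you which minority variants share a genome. I'd pick about 48 colonies per population and score milk halos and swimming. Count small halos separately, because lasR mutants often retain some clearing. Also patch onto ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate, where little or no growth after 24 hours suggests RpoS loss. This can miss partial mutants and may not hold outside PAO1, so include your ancestor and sequence the relevant genes in representatives, including apparent cooperators.

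Then grow candidates alone and at about 10% against a psdR-only clone, in both casein and casamino acids. That comparator matters because the ancestor would confound cheating with the psdR benefit. A cheater should grow poorly alone on casein but gain in mixture, with much less advantage on casamino acids. Any frozen earlier passages will show the order of events.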